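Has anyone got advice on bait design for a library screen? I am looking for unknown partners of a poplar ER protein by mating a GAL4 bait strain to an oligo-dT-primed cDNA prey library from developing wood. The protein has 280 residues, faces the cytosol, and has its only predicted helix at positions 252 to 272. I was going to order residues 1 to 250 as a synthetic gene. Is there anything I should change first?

Order all 280 residues with the native stop, and make that your main bait, with the GAL4 DNA-binding domain on its N-terminus. Tail-anchored proteins can interact selectively in this system with the helix attached. The anchor region may form the interface or orient the partners, so your shortened bait could miss them however many clones you screen.

Make the 1 to 250 version too, as a comparison and fallback. Check both baits for expression and self-activation, then screen under histidine selection and retest under adenine selection. Keep hits that encode C-terminal helices, since those may be the partners you want.

Library inserts often lack their N-termini, and such fragments can bind things the complete protein does not. Rebuild each tail-anchored hit at full length and without its anchor, test all four combinations with your two versions, and swap bait and prey. Use empty vectors and an unrelated tail-anchored ER protein to identify sticky clones.

The supporting evidence covers few proteins, so pilot the screen first and verify hits by co-localization and reciprocal co-immunoprecipitation in plant cells.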